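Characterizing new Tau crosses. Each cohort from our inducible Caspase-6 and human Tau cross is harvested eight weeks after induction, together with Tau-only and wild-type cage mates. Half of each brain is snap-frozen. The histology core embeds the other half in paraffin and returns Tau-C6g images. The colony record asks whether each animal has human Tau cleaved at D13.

1. Do not complete the record from images, because Tau-C6g also stains sections lacking its epitope.
2. Run frozen tissue on a denaturing Tau-C6g blot with Caspase-6-digested recombinant human Tau, which marks the true product.
3. Enter "cleaved" only for a Tau-sized band absent from wild-type brain and undigested Tau, since those lanes reveal false signals.
4. Otherwise enter "inconclusive", because cleaved brain Tau can escape detection. Evidence is slight and the blot is unproven in vivo, so check sensitivity with a digest of human Tau brain extract.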